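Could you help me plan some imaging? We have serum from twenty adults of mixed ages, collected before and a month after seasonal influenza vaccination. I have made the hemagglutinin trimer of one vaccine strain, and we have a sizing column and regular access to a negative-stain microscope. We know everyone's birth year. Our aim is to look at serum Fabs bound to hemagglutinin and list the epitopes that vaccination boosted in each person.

Most people would map everything on the vaccine trimer, but that can undercount boosted sites. Your adults carry memory B cells raised against earlier strains. Avidity lets those cells respond to a vaccine they bind weakly, whereas their monovalent Fabs may fall off it during purification. Neither extra Fab nor longer incubation prevents that loss. I would proceed as follows.

1. Use the birth years to choose older strains of the same subtype, including a likely childhood strain and a later one. Express their trimeric ectodomains now.

2. Pair both bleeds with every antigen, including the vaccine trimer, in separate reactions, because strains look alike in stain. The early bleed on each older antigen is what distinguishes a boost from existing immunity.

3. Incubate 10 µg of antigen with about 500 µg of Fab/Fc digest for 16–20 hours at room temperature. Run size exclusion and stain promptly at about 20 µg/mL, on a fixed schedule.

4. Acquire 100,000–400,000 particles per complex. Judge occupancy from side views and resolve adjacent sites by three-dimensional classification.

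5. Find the sites that appeared or grew on each antigen, then merge those lists. If microscope hours are tight, try the full panel on several donors and keep the antigens that contribute sites.

6. Verify sites found only on older strains by competition with paired sera. If you can isolate a matching monoclonal, measure its Fab kinetics on both proteins. Weaker but real vaccine binding supports recall. To see that complex, incubate a threefold molar excess of Fab with antigen for an hour and omit the column.

Direct support for this approach is very limited, and nobody knows how often sites are missed within a subtype, so those checks matter. Call unseen sites undetected, and remember that counts mix affinity with abundance and are not titers.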